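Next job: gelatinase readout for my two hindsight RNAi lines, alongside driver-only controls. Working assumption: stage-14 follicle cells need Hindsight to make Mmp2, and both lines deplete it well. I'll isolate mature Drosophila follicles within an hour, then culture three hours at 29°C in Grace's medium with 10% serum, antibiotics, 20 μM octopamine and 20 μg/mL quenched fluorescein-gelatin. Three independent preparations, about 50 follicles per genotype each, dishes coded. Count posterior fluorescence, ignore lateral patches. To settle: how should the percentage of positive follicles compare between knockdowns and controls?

The dye brightens wherever something cuts the gelatin, so it reports gelatinase activity in general. What ties it to Mmp2 is the location and the trigger: octopamine raises calcium in mature follicle cells and activates Mmp2 at the posterior tip. If Hindsight were irrelevant to that response, the knockdowns would light up there as often as the controls.

Other proteases could supply signal, since serum contains some and damaged cells release more, while serum inhibitors could mute it. However, the medium is the same for every genotype, so it should shift the background or overall sensitivity without creating a genotype-specific posterior spot. Dissection damage tends to give scattered patches, which your scoring largely excludes. It might leave a few false positives in each group, but would have to affect a large share of posterior tips to hide a strong loss.

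I also wondered whether culture itself could create the difference. That would require knockdown follicles to deteriorate selectively within about four hours, or the fly to supply something that makes up for their missing enzyme. Neither is likely to dominate. The incubation is short, octopamine is the natural stimulus, and the proposed defect is established in the follicle cells before you dissect them. Culture may change the absolute percentages, but is unlikely to change their order.

Expect a clearly lower percentage of posterior-positive follicles in both knockdowns than in driver-only controls. As a rough guide, I would anticipate a majority of controls scoring positive and a minority of knockdowns, with some residual signal from incomplete depletion and background. Run it as planned. That result would show that Hindsight is needed for octopamine-induced posterior gelatinase activity, as your Mmp2 model predicts, although this readout alone does not separate making the enzyme from activating it.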